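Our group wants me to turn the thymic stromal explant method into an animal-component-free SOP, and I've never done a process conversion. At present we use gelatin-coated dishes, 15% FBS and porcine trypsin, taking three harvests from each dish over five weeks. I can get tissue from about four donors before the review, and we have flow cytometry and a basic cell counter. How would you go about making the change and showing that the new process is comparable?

I would split each donor's tissue between the old and new processes, using the first donor to choose conditions and the other three to test a locked SOP. Pairing matters because donor variation could easily hide a process difference.

1. Define the target cells and list every reagent, including collection medium, enzyme inhibitors and freezing medium. Obtain supplier origin statements, since xeno-free products can contain human material that a strict animal-component-free specification excludes.

2. Choose replacements. Assuming mesenchymal stroma, start with an animal-component-free MSC medium, its recommended coating or recombinant vitronectin at 0.5 to 1 µg/cm², and TrypLE Select, removed by dilution and centrifugation. If human material is allowed, 5% platelet lysate is an easier fallback, though it may need non-porcine heparin.

3. With donor one, compare the current process, each substitution alone and all three together. Serum removal is the likeliest difficulty. Let fragments attach in minimal medium so they don't float. Plan to recoat after each harvest, because even brief TrypLE exposure may strip the coating and serum will no longer replenish attachment proteins. Rinse out the enzyme, cover the dish and explants with your coating (for recombinant fibronectin, 10 µg/mL in saline for 30 minutes at 37°C), then refeed. Thymic cultures on your coating may not need this, so compare second harvests with and without it before locking the SOP.

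4. Agree acceptance criteria before the comparison. Reasonable starting points are viability of at least 85%, cumulative yield of at least 70% of the paired control and identity markers within ten percentage points. Adjust these against your historical variation.

5. Run donors two to four with ideally three dishes per arm, randomising fragments and matching tissue mass. Record the fraction producing outgrowth, time to harvest, viable cells per milligram and doubling time. Keep all three harvests and compare each separately, since a normal first yield can hide poor later ones. If regrowth stalls with cells clumping around the explants, suspect lost adhesion before exhausted tissue and move fragments to freshly coated dishes.

6. Stain each harvest for CD73, CD90, CD105, CD45, CD31 and EpCAM, with a viability dye. Add mycoplasma testing, post-thaw recovery and one functional assay reflecting the cells' intended use.

Plot paired results for each donor, treating dishes as technical replicates. Three donors support preliminary comparability, but are too few for a convincing statistical equivalence claim. Start the last donor at least seven weeks before the review, and freeze cells from every harvest for follow-up.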